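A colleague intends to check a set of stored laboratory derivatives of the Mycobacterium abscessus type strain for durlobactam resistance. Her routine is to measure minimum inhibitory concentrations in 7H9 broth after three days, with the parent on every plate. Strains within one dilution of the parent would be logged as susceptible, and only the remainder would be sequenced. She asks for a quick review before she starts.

The parent control is sound, but the filter would discard the strains she wants. Mutants lacking PonA1 stay within one dilution of the parent in this broth test, despite a rise of more than sixteenfold on 7H10 agar at five days. Some mutants in other genes also just double in broth while rising four- to eightfold on agar. The longer incubation, the medium or life on a surface might account for this.

She should instead cast 7H10 agar in 48-well plates, covering about 1 to at least 128 mg/L durlobactam in twofold steps, with drug-free controls. Each well receives 15 µL of culture at OD600 0.05, and the parental type strain goes in every run. After five days at, say, 37 °C, the MIC is the lowest concentration without visible growth, about 8 mg/L for the parent. A repeatable rise of at least fourfold could be her trigger for sequencing, with ponA1 one place to look.

I recommend approving the plan once agar replaces broth as the deciding test.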